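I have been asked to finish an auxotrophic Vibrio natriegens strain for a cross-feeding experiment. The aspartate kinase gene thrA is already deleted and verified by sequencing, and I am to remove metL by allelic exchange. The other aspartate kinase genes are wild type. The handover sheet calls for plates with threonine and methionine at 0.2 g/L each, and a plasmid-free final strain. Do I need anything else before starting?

The other aspartate kinases are staying, so these cells will still make their own diaminopimelate (DAP). I would worry if I were removing the last enzyme for that step, because feeding DAP does not seem to rescue this species, and I would have to install a complementing gene beforehand. Losing ThrA and MetL leaves a strain that grows with threonine and methionine, so the sheet is fine. I will delete metL on the supplemented plates, confirm it by PCR from outside the homology arms and by sequencing, and freeze the strain.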